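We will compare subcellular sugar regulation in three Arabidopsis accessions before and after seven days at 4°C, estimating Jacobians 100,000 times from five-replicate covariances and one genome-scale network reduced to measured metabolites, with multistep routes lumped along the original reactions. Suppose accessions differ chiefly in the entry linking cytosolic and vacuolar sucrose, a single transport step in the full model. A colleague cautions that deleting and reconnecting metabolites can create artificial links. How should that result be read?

The result will be read as evidence that the accessions differ chiefly in the regulation of sucrose exchange across the tonoplast. The Jacobian entry describes how strongly the rate of change of sucrose in one compartment responds to its concentration in the other, so it represents a sensitivity rather than a flux. We will report its sign and spread for each accession before and after cold exposure, treating the 100,000 estimates as a description of estimation uncertainty, with biological replication remaining at five.

Network reduction can create links that correspond to no single reaction. When an unmeasured intermediate is removed, its neighbours become directly connected, and a difference on that connection could arise anywhere along the hidden route. For this to undermine our reading, the sucrose entry would have to be such a connection. It is not, because both pools are measured and are already joined by one transport step in the full model. Lumping elsewhere follows the original reactions, and the same reduced network is used for all three accessions, so none has a link that the others lack.

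The caution therefore does not alter the interpretation of this entry. We will identify sucrose transport between cytosol and vacuole as the main inferred regulatory difference among the accessions, linking it to cold acclimation if the difference emerges or changes after seven days at 4°C, and will prioritise tonoplast sucrose transporters for follow-up.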